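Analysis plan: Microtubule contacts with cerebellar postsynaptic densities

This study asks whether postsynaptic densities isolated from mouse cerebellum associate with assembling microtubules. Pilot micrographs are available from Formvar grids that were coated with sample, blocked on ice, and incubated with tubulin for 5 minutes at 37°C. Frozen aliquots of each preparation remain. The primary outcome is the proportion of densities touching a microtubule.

Contacts on grids blocked only on ice can reflect microtubules adhering to warmed Formvar, so the pilot images will be excluded. New grids will receive an additional block before tubulin, using 10% goat serum with 1:100 protease inhibitors for 15 minutes at 37°C. Because support for this step is largely qualitative, we will first compare unblocked, cold-blocked and twice-blocked grids without sample. Scoring will begin once unblocked grids confirm assembly and twice-blocked grids are nearly clear. Association will be judged against identically blocked latex beads of similar size.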